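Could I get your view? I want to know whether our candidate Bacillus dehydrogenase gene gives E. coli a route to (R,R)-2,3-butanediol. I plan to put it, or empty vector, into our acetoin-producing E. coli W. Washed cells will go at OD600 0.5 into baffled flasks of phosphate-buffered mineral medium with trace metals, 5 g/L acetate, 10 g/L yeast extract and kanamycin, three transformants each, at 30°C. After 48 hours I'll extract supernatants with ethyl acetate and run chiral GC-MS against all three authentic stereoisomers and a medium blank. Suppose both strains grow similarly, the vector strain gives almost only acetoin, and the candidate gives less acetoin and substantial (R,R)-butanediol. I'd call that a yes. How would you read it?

My first question is whether E. coli could make the diol without your gene. Native enzymes such as glycerol dehydrogenase can reduce acetoin, so the possibility is real. However, your vector strain carries those same enzymes and gives almost only acetoin. A difference in oxygen supply could also favor reduction by raising NADH, but matched baffled flasks and similar growth make that an unlikely explanation for a large difference.

The medium gives me a moment's pause, because 10 g/L yeast extract supplies plenty of carbon alongside the acetate. You couldn't say the product came from acetate, or calculate a meaningful yield on it. But you are asking whether the gene provides a route to the diol, and that holds whichever nutrient feeds the acetoin pool. Washed cells, the medium blank and the vector control cover any diol carried in at the start. Phosphate-rich medium can weaken kanamycin selection, but plasmid loss would tend to shrink the effect you describe.

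Next I wonder about product identity. The stereoisomers have essentially identical mass spectra, so the assignment rests on retention times, which your chiral column and three authentic standards address. Ethyl acetate extracts this polar diol incompletely, but recovery should be similar between strains and cannot favor one enantiomer. Acetoin can racemize over 48 hours, which might alter the isomer mixture, yet that would not produce (R,R)-diol only in the candidate cultures.

Finally, the gene could conceivably act by stimulating a host reductase. That would matter for a claim about the isolated enzyme, but yours concerns what the gene enables in cells, and falling acetoin with rising diol fits direct reduction well.

I would go ahead as planned and read that outcome as a yes. I am quite confident that the risk of a false positive is low, and that it would show the gene enables (R,R)-2,3-butanediol production in this strain under these conditions.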